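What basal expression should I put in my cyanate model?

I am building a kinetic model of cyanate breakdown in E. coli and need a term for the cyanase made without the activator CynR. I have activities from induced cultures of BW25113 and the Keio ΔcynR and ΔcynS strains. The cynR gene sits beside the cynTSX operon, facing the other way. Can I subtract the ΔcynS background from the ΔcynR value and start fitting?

Best answer: First establish that your ΔcynR strain still has a working cyn operon. Library deletions follow the gene boundaries assumed at construction. If this one removed part of the operon's promoter, your basal term could be near zero for the wrong reason, and the model would exaggerate induction however well it fitted.

Find the homology arms of the construction primers in the BW25113 genome. Everything between them was replaced. Without primer records, sequence both cassette junctions. Compare that interval with the current annotation on both strands, including promoters, regulator binding sites, ribosome binding sites and coding sequences.

If the operon and its control region are intact, use your subtraction. If either is damaged, hold off on fitting. Make a smaller deletion within cynR, spare the intergenic DNA, sequence the junctions, and assay it alongside the other strains. Plasmid-borne cynR should restore induction.

Your basal fraction is then (clean ΔcynR − ΔcynS) / (parent − ΔcynS), provided background activity is equal across strains. If you doubt that, measure the mutant's own background in a cynR cynS double knockout.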